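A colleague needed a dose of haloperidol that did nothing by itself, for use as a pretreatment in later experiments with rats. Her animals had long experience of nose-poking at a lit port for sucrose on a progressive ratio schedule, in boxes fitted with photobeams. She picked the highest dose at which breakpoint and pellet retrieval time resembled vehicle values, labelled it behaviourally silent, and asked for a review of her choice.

The label is premature, because both of her criteria are rehearsed responses to cues. Such responses can survive a degree of dopamine antagonism that already reduces unprompted walking and exploration. A rat may fetch every pellet promptly and still move much less between trials. If so, she would carry an unrecognised drug effect into every pretreatment experiment.

She should retrieve the photobeam records and divide each beam's count by the duration of that session, since rats stop working at different times. She should then calculate each rat's difference from the vehicle sessions run alongside haloperidol, keeping the port, rear and magazine zones apart.

A reliable decrease disqualifies the dose as silent, whatever the breakpoint. A decrease everywhere suggests general motor suppression, while one confined to the port suggests reduced engagement. To call activity spared, she needs confidence intervals narrow enough to exclude a loss that would matter.

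Support for this difference in sensitivity is slim and comes from mice, so her own beam records must decide whether it applies to these rats.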